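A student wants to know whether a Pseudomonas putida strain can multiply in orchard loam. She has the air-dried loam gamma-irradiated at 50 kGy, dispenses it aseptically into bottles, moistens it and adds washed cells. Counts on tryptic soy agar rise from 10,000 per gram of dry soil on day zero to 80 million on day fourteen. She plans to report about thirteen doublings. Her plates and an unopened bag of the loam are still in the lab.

**1. What could be wrong with reporting thirteen doublings now?**

It credits every colony to her strain. Even 50 kGy can leave survivors such as *Deinococcus*, particularly in dry soil, and aseptic handling cannot remove them. Once moistened, they can feed on dead biomass, inflate the count and compete with the inoculant. Her total is therefore an upper bound that does not establish growth. How often this happens is poorly known, so she must check her own loam.

**2. How can she get a defensible number from this run?**

Above all, she should identify the colonies. She tallies each colony type and tests representatives by strain-specific PCR. Pink or red colonies hint at *Deinococcus*, but color is not proof. She also moistens the spare loam, incubates it uninoculated for fourteen days and plates it at intervals, keeping the plates at least a week.

Net doublings equal log2(fN/N0), where N is the final total, f is the confirmed fraction and N0 is the day-zero inoculant count, with both counts per gram of dry soil. If f were one eighth, she would report about ten doublings. If the spare loam stays blank and all tested colonies are her strain, thirteen stands.

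**3. How should she arrange the next run?**

She should first test each batch by moist incubation and repeated plating. If anything grows, she autoclaves the soil in its final bottles within a few days of inoculation and retests. A starting point is 20 minutes at 123°C for about 50 g of moist, irradiated soil per 500 mL bottle. All bottles get the same treatment because heating changes soil chemistry.

She then adds washed cells, measures day-zero recovery and samples to the plateau, confirming colony identity as before. At every sampling, including the last, she plates replicate uninoculated bottles kept under identical conditions and records the detection limit.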